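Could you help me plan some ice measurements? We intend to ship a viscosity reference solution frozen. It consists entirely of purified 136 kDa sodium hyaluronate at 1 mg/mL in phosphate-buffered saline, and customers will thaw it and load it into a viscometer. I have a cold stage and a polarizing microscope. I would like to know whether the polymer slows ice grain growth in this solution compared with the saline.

A straightforward comparison of your solution with its buffer is the right experiment.

There is a circumstance in which that comparison misleads. Hyaluronate that looks inactive by itself inhibits recrystallization when sheep red cells are present, so someone asking how it protects cells must also test it with cells. Your solution is only polymer and saline, and no cells or cell contents are present while it is frozen. Adding them could create an effect that your shipped product lacks.

Here is how to proceed.

1. Prepare the reference solution exactly as you will sell it, and a blank from the same saline. Make at least three independent preparations of each.
2. Prepare a known recrystallization inhibitor in that saline too. This will show whether your setup can detect smaller grains.
3. Chill a slide to −78 °C. Release a 6 μL droplet onto it from about 1.5 m, so that it freezes as a thin wafer.
4. Move the wafer promptly to the cold stage and hold it at −8 °C for 20 minutes. Keep the timing identical for all samples, because the grains continue to grow during the hold.
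5. Photograph every wafer at the same magnification, and average the sizes of the ten largest grains per field. Combine the fields to give one value for each preparation.
6. Divide the mean for the product by the mean for the blank, and judge the difference against the scatter among preparations. Do the same for the known inhibitor.

If the known inhibitor fails to reduce grain size, fix the assay and repeat it. If the product gives clearly smaller grains than the blank, report that the polymer inhibits recrystallization under these conditions. If the control works and the product matches the blank, report no detectable inhibition in this formulation and consider the question answered.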